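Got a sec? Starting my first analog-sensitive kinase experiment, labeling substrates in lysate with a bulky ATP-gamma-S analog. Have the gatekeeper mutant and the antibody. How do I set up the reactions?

Start with a small western blot pilot: label the lysate, alkylate with p-nitrobenzyl mesylate (PNBM), then blot. You'll need the PNBM because the antibody recognizes the thiophosphate ester it creates.

- Lyse in 20 mM HEPES pH 7.5, 150 mM NaCl and 0.2% NP-40 with EDTA-free protease inhibitors. Keep DTT at or below 0.5 mM, since thiols consume PNBM.
- For each 30 µL reaction, combine 50 µg lysate, about 0.5 µg purified kinase, 10 mM MgCl2 and any activator it needs. If the mutant is expressed in the cells, omit the purified kinase.
- Include 200 µM ATP and 3 mM GTP to limit analog use by endogenous enzymes.
- Start with 250 µM analog and incubate for 20 to 30 minutes at 30 °C.
- Stop with 20 mM EDTA, add PNBM to 2.5 mM from a fresh 50 mM DMSO stock, and leave for 1 to 2 hours at room temperature.
- Add sample buffer, run the gel and try the antibody at 1:5,000 overnight at 4 °C.

Alongside, run wild-type kinase, no-analog and no-PNBM controls. Bands unique to the complete mutant reaction are your candidates. Wild-type kinase with ordinary ATP-gamma-S and a known substrate makes a good positive control for detection.

Gatekeeper mutants differ in their preferences, so if possible compare the N6-benzyl, phenethyl and furfuryl analogs on that substrate first. Store them in single-use aliquots at -80 °C.

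If the wild-type lane is busy, drop the analog to 50 µM or shorten the reaction. If the mutant signal is weak, lower the competing ATP and check the purified mutant with ordinary ATP-gamma-S, since gatekeeper substitutions can cost activity.

If localization matters for your kinase, label digitonin-permeabilized cells expressing the mutant instead. To identify substrates later, scale up to a few milligrams and either immunoprecipitate after PNBM or, for site mapping, skip PNBM and capture tryptic peptides on iodoacetyl beads.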